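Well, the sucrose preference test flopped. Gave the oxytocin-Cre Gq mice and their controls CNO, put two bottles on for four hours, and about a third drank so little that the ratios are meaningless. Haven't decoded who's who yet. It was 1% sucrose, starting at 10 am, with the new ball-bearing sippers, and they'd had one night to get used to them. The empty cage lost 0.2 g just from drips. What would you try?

My bet is timing, since mice drink little at 10 am, with unfamiliar or sticking sippers next.

- Start at lights off, giving CNO 30 minutes beforehand, and keep the four hours.
- Tap every sipper to check flow, then allow three or four days of habituation, including two with sucrose, swapping sides daily.
- Do a saline run first, aiming for about 1 g or more per mouse. If intake stays low, offer the old spouts, as recovery would implicate the sippers.

If they're still reluctant, try 2% sucrose. Keep the drip cage, and set a minimum intake before decoding. Then check whether the low drinkers were mostly Gq mice, because activating oxytocin neurons can itself suppress intake. If so, analyse absolute sucrose and water intake alongside preference.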